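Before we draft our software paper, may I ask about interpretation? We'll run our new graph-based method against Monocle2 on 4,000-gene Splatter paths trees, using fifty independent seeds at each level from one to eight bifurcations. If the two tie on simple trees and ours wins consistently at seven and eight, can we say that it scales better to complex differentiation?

A lucky draw is what referees usually suspect, and consistency across fifty seeds would answer them.

But your advantage would appear only where the generator is being stretched furthest. When test material drifts from its specification under those conditions, a contest can be won simply by being insensitive to the drift.

Here the specification is a tree with distinct branches, and the drift is branches brushing against one another. Monocle2's ordering can suffer considerably from that, so you could be overstating your method's advantage on cleanly diverging lineages.

Splatter's paths mode creates more short-circuits between non-adjacent segments as branching increases, and the penalty differs widely among methods. Score each tree for them first. The fraction of neighbour-graph edges linking branches with no shared branchpoint is reasonable, if unvalidated. Restrict the main figure to levels where they're scarce, then add complex PROSSTT trees that pass the same inspection. Claim better scaling only if your lead holds on well-separated trees across simulators. If it is confined to overlapping trees, report tolerance of overlap.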